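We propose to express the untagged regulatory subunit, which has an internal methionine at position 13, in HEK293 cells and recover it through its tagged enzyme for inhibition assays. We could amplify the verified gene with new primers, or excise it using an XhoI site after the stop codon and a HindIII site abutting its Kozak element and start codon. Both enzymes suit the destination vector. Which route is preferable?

Transferring a gene between existing sites makes me ask what else gets transferred. Inherited bases ahead of a start codon can apparently make a shortened protein predominate, probably through initiation further along. Captured through its partner, such a subunit can look sound while having lost its regulatory function.

That requires inherited bases, however, and this fragment has none to bring. It begins with the cloning site, the Kozak element and the coding region, which is just what a carefully designed primer would supply. Amplification would recreate the same junction and add a chance of copying errors. I recommend the second route. Cut with HindIII and XhoI, gel-purify the fragment, ligate, confirm the clone as usual and proceed to the assays.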